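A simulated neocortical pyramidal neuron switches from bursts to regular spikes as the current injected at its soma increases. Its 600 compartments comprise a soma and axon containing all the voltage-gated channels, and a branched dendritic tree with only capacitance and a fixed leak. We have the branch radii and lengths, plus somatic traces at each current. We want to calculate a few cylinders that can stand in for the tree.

Shortening a tree can erase firing modes by crowding somatic and dendritic spike generators together. These dendrites cannot spike, so ordinary merging applies, with no added spacer.

A branch's axial conductance is πrᵢ²/(Rₐlᵢ), where Rₐ is axial resistivity. Parallel conductances add, so branches of similar length combine into radius √(Σrᵢ²), with radius-weighted length Σ(lᵢrᵢ)/Σrᵢ. Total leak and capacitance are proportional to membrane area, so multiplying their specific values by original area over reduced area preserves both.

Connect the resulting cylinders straight to the unchanged soma, keep the axon, and confirm the responses against the saved traces.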